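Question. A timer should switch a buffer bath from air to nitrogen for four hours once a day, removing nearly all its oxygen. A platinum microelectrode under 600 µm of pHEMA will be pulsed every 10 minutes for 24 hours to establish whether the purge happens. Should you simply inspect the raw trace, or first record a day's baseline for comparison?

Model answer. The sensor is activated many times, and small lasting effects of activation can mount up. Under thick pHEMA, repeated pulses increase current magnitude, so these 144 might add about 15%. That would mislead anyone measuring a modest trend or an exact concentration.

This question, however, is whether the current collapses. A gain of that size can neither imitate the removal of nearly all oxygen nor conceal it. Four hours is also ample for a coating that responds in about 40 minutes.

Inspect the raw trace, keeping the planned interval. A sustained fall towards zero, followed by recovery, confirms the purge.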